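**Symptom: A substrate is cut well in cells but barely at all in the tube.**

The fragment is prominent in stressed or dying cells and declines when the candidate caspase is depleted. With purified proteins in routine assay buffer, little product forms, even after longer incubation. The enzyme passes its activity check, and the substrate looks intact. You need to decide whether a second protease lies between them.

**Possible cause:** The cells may be more acidic than the buffer. Activity checks on other substrates cannot expose this mismatch. For example, lowering pH to 6.5 markedly improves the otherwise weak cleavage of gasdermin E by caspase-8. That cut occurs at Asp270, also the caspase-3 site, and apparently lets acidified cells dispense with caspase-3.

**First action:** Set portions of a MES and HEPES assay buffer to pH 7.4, 7.0 and 6.5 at 37 °C. Combine 2 µM substrate with 100 nM caspase in each, alongside enzyme-free blanks. Compare the cleaved fraction at 0, 30 and 120 minutes on a single gel.

**If cleavage improves:** Confirm that a caspase inhibitor and a cleavage-site mutation each prevent it. Measure pH inside the stimulated cells, repeat the digest at that value and deplete the suspected intermediate protease on its own.

**If nothing changes:** Try additional enzyme or dimer-stabilizing salts. Evidence for the acid effect is thin, and it may not extend to your proteins. Favor an indirect route only after covering the pH range your cells reach.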